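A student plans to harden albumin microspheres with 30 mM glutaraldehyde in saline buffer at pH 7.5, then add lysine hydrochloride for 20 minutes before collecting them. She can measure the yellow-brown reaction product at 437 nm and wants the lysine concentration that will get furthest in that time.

1. What would most people try first? They would add a huge excess. Yet the reagent's salt slows coloring: in protein-free dilute phosphate with 15 mM glutaraldehyde (pH 7.0, 25 °C), 50 mM is fastest and 200 mM trails 20 mM.

2. Can she simply copy 50 mM? Her conditions differ, so she should test 20–200 mM in her own mixture without albumin, including a chloride-matched control of 50 mM plus 150 mM NaCl.

3. Which dose wins? She should divide baseline-corrected first-hour absorbances by the high doses' shared 24-hour value and pick the leader at 20 minutes.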